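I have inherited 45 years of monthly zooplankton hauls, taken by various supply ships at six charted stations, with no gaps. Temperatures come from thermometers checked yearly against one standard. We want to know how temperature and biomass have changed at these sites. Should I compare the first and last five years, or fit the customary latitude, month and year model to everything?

Thermometer drift is what people will ask about, but the yearly checks cover it.

A long record from assorted ships does resemble the open-ocean plankton recorder series, where sampling can erase or reverse regional warming despite that very model. The probable mechanism, however, needs the sampling positions to migrate, so that colder water gradually replaces warmer water in the dataset.

My ships change, but they all stop at the same six stations, every month. Fixed stations cannot drift, and our question concerns only those sites. Comparing the ends would simply discard 35 years and let a few odd seasons dominate. I will fit the customary model to the whole record, for temperature and for biomass, and report the year slopes with their intervals.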